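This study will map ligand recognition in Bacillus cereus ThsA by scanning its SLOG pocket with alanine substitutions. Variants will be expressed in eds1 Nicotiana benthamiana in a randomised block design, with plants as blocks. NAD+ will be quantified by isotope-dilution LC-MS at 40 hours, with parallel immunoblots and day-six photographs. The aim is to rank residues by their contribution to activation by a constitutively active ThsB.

Basal activity will be analysed before any ranking. Because the SLOG domain appears both to sense and to restrain, a small ThsB response could mean either lost recognition or an enzyme that is already on.

Within blocks, at comparable protein abundance, we will calculate two quantities with confidence intervals. The basal score is B = log2(NAD+ with variant alone / NAD+ with wild type alone). The response score is R = log2(NAD+ with variant and active ThsB / NAD+ with variant and dead ThsB). ThsB will be dosed to have no effect alone.

Variants with B clearly below zero will be classed as autoactive and ranked separately, even if tissue survives. A signal-blind call will require B no lower than zero and R equal to zero, within margins fixed beforehand, while wild type responds. Samples near the quantification limit will be repeated at reduced expression.

N112A, empty vector and constitutive SARM1 will anchor the scale. Adding N112A to autoactive variants should eliminate depletion and death. Conclusions will cover only this enzyme and host, and will not distinguish released inhibition from sensitivity to plant metabolites.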